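A procedure meant to do one thing can generate extra species from a susceptible starting material. My reading example is PCR across the splice site of plant bZIP60 RNA. Wholly unspliced template can yield a small peak of spliced size, probably because a double hairpin disturbs copying. The peak is reproducible, yet the assay itself makes it.

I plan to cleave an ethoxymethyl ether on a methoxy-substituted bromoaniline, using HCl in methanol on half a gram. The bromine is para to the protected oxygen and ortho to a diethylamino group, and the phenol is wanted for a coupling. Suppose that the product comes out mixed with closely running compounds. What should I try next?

Here acid treatment corresponds to PCR, and the heavily activated ring to the hairpin. Those companions could be made from my product, so buying purer starting material might achieve nothing. PCR background can be subtracted, but I need actual compound.

With a related MOM ether, HCl both strips bromine and substitutes chlorine, probably through reversible bromination. For my ether that remains a suspicion, so I'll look for ions 78 and 44 units below the ⁷⁹Br product. Before adjusting time or temperature, I'll try HBr on a small portion: 4 equivalents of acetyl bromide added slowly in dry methanol at −60 °C, then 30 minutes cold and about 12 hours at room temperature. Evaporation should give the hydrobromide without either companion.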